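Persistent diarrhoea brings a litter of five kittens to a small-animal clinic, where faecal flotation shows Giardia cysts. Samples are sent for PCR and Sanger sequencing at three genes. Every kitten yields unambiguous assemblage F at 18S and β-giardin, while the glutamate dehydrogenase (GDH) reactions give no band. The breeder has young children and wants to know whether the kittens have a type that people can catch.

A chromatogram is the end of a competition. DNA from all the cysts in an extract enters the reaction, the primers copy some templates more readily than others, and the sequencer displays mainly the winner. Assemblage B often loses at both 18S and β-giardin. Matching F traces can therefore come from F alone or from F accompanied by B.

GDH offered a chance to tell these apart, and an empty lane says nothing about which is true. The correct report for each kitten is "assemblage F present; zoonotic status undetermined".

To resolve it, repeat GDH, using a fresh extract if necessary, and consider PCRs specific for A and B. Because knowledge of assay preferences rests on small numbers, confirm that the chosen reactions detect A and B deliberately mixed into F DNA. A reproducible A or B at even one locus makes the kitten positive, however many loci show F, although it does not prove transmission to people. Write "none detected" only after assays covering both assemblages have worked on that kitten's sample and found neither.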